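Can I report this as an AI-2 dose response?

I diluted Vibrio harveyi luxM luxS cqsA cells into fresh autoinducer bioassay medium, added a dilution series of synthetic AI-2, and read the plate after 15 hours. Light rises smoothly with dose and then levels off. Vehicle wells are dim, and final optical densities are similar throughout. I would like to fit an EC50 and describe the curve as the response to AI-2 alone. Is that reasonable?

Light in V. harveyi reflects all the signals present at read time, because their receptors feed one relay. That complicates work with luxM luxS double mutants. Early on, HAI-1 alone may give only about 0.1% of the AI-2 light while still doubling the response to low AI-2, and strong late responses may include the cells' own CAI-1.

Your strain also lacks cqsA, so it cannot accumulate CAI-1, and fresh medium supplies none. The AI-2 you added is the only one of the three signals present. Your interpretation is right, and you can analyze the curve as usual.

Subtract the medium blank from the light, divide by optical density, and fit a four-parameter logistic curve against log concentration. Report the EC50 in terms of added AI-2, with its confidence interval, and state the genotype, medium and read time.

Published response sizes are mixed, so check your value by repeating the curve with independent cultures rather than expecting it to match another lab's number.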